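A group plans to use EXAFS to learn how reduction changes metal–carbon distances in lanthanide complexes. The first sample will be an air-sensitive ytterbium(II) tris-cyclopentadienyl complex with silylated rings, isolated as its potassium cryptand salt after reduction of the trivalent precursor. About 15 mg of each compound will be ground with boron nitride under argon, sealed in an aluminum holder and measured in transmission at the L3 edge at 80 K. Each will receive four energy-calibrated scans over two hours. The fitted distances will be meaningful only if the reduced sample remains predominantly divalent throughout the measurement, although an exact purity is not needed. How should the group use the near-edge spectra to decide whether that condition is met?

My first thought is to compare the reduced sample with its precursor, but I need to be sure that reduction would move the edge. In several lanthanides with these ligands, the added electron enters a largely 5d orbital, and a truly divalent complex looks almost trivalent at L3. Ytterbium, however, completes its 4f shell on reduction. Its divalent white line should lie about 7 to 8 eV below the trivalent one, which is readily resolved.

Could an intact sample show both features? Intermediate valence occurs in some ytterbium complexes, particularly with acceptor ligands such as bipyridine, but this anion has no comparable acceptor, and the cryptand cation is innocent. I would therefore read a substantial trivalent peak as oxidized material. The neutral precursor might show a small divalent-like shoulder from ligand-to-metal charge transfer, but its main peak still locates the trivalent position.

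The powder could oxidize during grinding, transfer or irradiation. Identical scans alone would miss oxidation completed before measurement, but comparison with the precursor would reveal it. Later damage would appear as intensity moving from the lower peak to the higher one, and energy calibration excludes drift as the cause. Transmission samples the full thickness, so the near edge reports on the same material as the EXAFS. Pinholes or excess thickness could distort heights, but would hardly interchange two peaks this far apart, and exact purity is unnecessary.

I would use the ordinary comparison: overlay each of the four normalized scans with the precursor spectrum before averaging. The condition is met if the lower-energy white line clearly dominates from first scan to last, with at most a small, steady feature at the trivalent position. If that feature grows appreciably, only the earlier, predominantly divalent scans should be fitted, and if it is large from the outset, the sample should be remade. I am highly confident that this will distinguish the two states for ytterbium.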